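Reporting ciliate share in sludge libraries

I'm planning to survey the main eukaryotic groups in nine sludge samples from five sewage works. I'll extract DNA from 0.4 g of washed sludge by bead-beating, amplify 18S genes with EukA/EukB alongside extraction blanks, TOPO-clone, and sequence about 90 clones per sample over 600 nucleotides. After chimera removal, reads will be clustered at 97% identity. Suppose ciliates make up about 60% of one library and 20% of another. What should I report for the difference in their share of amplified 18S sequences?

A clone library is essentially a random draw from the pool of amplified sequences, with each clone scored here as ciliate or not. The precision of that proportion depends on the number of clones read and the proportion itself. Ninety clones will miss many rare types, which would matter for estimating richness. Missing them does not bias the share of a common group, because each clone has the appropriate chance of being a ciliate however many types make up the pool.

With 90 usable clones per library, your counts would be about 54 and 18. The first share is 60%, with a 95% confidence interval of roughly 50–70%, and the second is 20%, with an interval of roughly 13–29%. The standard error of the difference is the square root of (0.6 × 0.4/90 + 0.2 × 0.8/90), or about 6.7 percentage points. The gap is six times that, far beyond plausible sampling noise, and would remain clear with only 60 clones each.

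Count every clone assigned to ciliate clusters and use your actual totals after chimera removal. You can then report: "Ciliates made up about 60% of amplified 18S sequences in one sample and 20% in the other, a difference of 40 percentage points (95% confidence interval roughly 27–53; Fisher's exact test, p < 0.001), or about threefold."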